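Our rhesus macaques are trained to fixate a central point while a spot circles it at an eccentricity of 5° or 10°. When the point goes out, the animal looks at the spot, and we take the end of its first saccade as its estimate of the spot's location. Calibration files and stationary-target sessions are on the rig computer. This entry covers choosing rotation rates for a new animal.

1. Decide the lowest acceptable gain, g, which is saccade amplitude divided by orbit radius. Being able to track the spot is insufficient, because human saccades land well inside the orbit long before attention fails near 2 rev/s.
2. Calculate the speed ceiling as −100 ln[(g − 0.39)/0.56], about 20°/s for g = 0.85. We use speed along the path because undershoot seems to follow it more closely than rotation rate.
3. Divide by 2π times the radius, since wider orbits cover more distance per turn. This allows 0.64 rev/s at 5° and 0.32 rev/s at 10°.
4. Pilot stationary spots and rates on both sides of each ceiling. Extinguish the spot as the saccade starts, to limit adaptation.
5. Reward and save short saccades too. A tight window around the orbit would conceal the undershoot.
6. Plot gain against linear speed for each radius, and move the ceilings to where gain crosses g. The constants are provisional human values, so check that the two curves overlap in your animal.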